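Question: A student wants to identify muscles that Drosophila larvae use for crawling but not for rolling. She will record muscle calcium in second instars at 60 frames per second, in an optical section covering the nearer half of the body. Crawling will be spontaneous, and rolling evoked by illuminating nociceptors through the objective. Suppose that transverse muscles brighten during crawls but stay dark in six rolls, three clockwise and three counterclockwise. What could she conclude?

Model answer: The claim would rest on an absence, in a partial view taken from the side where the behavior is provoked. Wherever a stimulus can orient its subject, some stages of the response may routinely happen out of view, and anything confined to those stages will seem never to occur.

Her section shows muscles either contracting into the C-bend or relaxing out of it. If all six rolls show the former, a muscle that brightens near the stretched side would be wrongly labeled specific to crawling. Transverse muscles have been reported to brighten just there.

Such a sample is quite plausible. Because larvae roll toward nociceptive input, about four fifths of rolls triggered this way present the contracting side, probably because nearer nociceptors respond more. Clockwise and counterclockwise rolls remain equally common, so her balance of directions is no reassurance. She can conclude only that activity was undetected in the phase she saw. To go further, she should score each roll's phase and collect relaxing views, allowing about six rolls for each or activating the downstream Goro command neurons, which give both views. She should then ask whether the transverse muscles both brighten and shorten in those recordings.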